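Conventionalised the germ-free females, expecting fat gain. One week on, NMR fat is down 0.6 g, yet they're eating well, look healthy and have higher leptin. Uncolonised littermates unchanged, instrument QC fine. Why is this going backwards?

Most likely they have lost caecal contents rather than fat. The germ-free caecum holds several grams of fluid, mucus and undigested material, a variable share of which NMR can read as fat. It shrinks within days of colonisation, so an inflated baseline followed by a truer reading looks like fat loss, even if real fat has risen. That fits the higher leptin and unchanged littermates, and a QC standard would not reveal it.

A transient loss from colonisation-related inflammation is the other possibility, but good appetite, healthy appearance and rising leptin make it unlikely.

You can check at the planned cull, or sooner with three or four mice per group:

- Scan each mouse alive, then cull, tie off and remove the caecum. Don't rely on rescanning the carcass, because death and dissection can themselves raise the fat reading.
- Weigh the full caecum to confirm that it has shrunk in the colonised group.
- Have a second person, blind to group and caecal size, dissect and weigh the gonadal and inguinal pads. Equal or heavier pads in colonised mice, despite lower scanned fat, support an artefact. If they are clearly lighter, check spleen weight, faecal lipocalin-2 and the donor's health screen.

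I would keep the experiment running to at least two to three weeks, since one week is early and the gain varies with strain, diet and sex. If you continue scanning, comparisons between later time points will be more trustworthy once caecal size has settled, but comparisons with germ-free animals will remain biased, by an amount too variable for a fixed correction.

Make pad weights or lipid extraction of carcasses without gut contents the primary outcome, with age-matched germ-free controls and, if possible next time, a group culled on day zero. Report fat in grams, alongside body weight minus the caecum, because caecal shrinkage also hides weight gain and distorts percentage fat.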